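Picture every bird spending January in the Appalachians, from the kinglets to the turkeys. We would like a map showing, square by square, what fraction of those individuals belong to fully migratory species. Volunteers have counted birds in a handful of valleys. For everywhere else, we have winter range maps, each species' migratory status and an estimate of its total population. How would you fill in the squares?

Give every species one vote. If a square holds sixty species and fifteen are migrants, write down one quarter. You will be tempted to weight the votes by population over range area, but that hands the election to birds that may be plentiful only somewhere else. When local numbers have little to do with migratory status, ignoring them costs little, whereas guessing them badly costs a lot. So the simple fraction usually follows real counts at least as closely. The evidence is limited, so let those counted valleys check both versions.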